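Tools leave some of their targets untouched, and I underestimate a population whenever I forget that. Two things I've read make the point.

Cultured cells given several premixed plasmids often express only a subset, for reasons nobody has established. A single marker therefore overstates how many have the full set, and their output per cell comes out too low.

In developing mouse cortex, small tracer injections into descending pathways miss the earliest-born neurons. Assigning every unlabeled cell to the other projection class distorts the birth order. The mechanisms needn't match, but both methods take completeness on trust.

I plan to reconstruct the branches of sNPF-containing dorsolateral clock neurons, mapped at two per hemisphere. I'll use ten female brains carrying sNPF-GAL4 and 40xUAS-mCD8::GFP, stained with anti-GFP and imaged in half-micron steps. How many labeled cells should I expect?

Forty would assume that peptide guarantees driver expression, much as one plasmid supposedly guarantees another. Like the tracer, my driver could skip a whole group, and I'd overlook its connections.

The particular counts, thin and from one line, say to expect about zero. Even with my reporter, sNPF-GAL4 labels almost none of these cells in females and under 0.5 per hemisphere in males. I'll pilot each sex, locate the cells by Timeless staining 20 hours after lights-on, and score GFP inside them. Ten negative brains would still allow labeling in up to 26% of brains at 95% confidence, but for reconstructions I'd change drivers.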